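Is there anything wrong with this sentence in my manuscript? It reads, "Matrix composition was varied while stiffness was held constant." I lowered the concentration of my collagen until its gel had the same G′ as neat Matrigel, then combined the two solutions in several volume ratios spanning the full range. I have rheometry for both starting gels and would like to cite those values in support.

Those values cannot support it. Each solution dilutes the other, and halving collagen removes roughly three quarters or more of its stiffness. Its fibrils also become less connected, and thinned Matrigel is unlikely to compensate. G′ will probably stay level at about 25% Matrigel but sink below both starting gels at 50–75%. The evidence for those boundaries is narrow, so run every ratio on the rheometer at least three times with one Matrigel lot. Keep your sentence only for ratios that match, and describe cell results from softer ones as confounded.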